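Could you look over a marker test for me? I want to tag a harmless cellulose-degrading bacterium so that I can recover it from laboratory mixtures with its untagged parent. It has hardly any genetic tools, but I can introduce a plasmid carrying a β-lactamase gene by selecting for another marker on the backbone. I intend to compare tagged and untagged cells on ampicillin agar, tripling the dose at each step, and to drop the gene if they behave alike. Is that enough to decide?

It is enough if you get clean selection, but it is too little to justify dropping the gene. Add carbenicillin, and bring the doses closer together.

A gene can fail with one drug and work with its relative. In *Eubacterium limosum*, ampR can leave cells unprotected on ampicillin agar while allowing selection on carbenicillin at roughly 15–25 µg/ml. That range spans less than a doubling, so tripling the dose can miss it entirely. Your organism may respond differently, but finding out takes only a few more plates.

1. Prepare your usual agar with each drug separately. A reasonable opening series is 0, 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml. Extend it in small steps if the parent grows throughout.
2. Put 5 µl of tagged culture and 5 µl of parent on opposite sides of each plate. Incubate under the conditions you will use for recovery.
3. Read two limits for each drug: the first concentration that abolishes growth of the parent, and the last that permits growth of the tagged strain. Look for doses where the parent is absent and the tagged strain still grows.
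4. Challenge one such dose with equally dense, diluted suspensions of the tagged strain and an empty-vector strain. Accept it only if the tagged strain alone makes colonies.
5. Select newly transformed cells on it, with a no-DNA sample alongside, and confirm the plasmid by PCR.

Should you also want selection in liquid precultures, test that separately, because a drug that fails on agar can work in broth. Include the parent to see that your dose really inhibits it there.

Keep the gene if either drug passes the plate checks, using the concentration you measured for your own organism. If both fail, choose another resistance gene for the tag.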